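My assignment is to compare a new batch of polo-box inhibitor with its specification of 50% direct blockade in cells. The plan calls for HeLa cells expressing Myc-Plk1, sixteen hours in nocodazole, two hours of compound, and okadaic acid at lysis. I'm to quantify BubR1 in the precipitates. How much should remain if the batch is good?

I'm tempted to write "half", but that assumes the drug touches nothing else the signal relies on. If it also weakens a supporting process, both losses land in one account. I remember this from DAPT, a Notch inhibitor that can also, by some unknown route, dampen calcium entry upstream and so inflate Notch's apparent role.

BubR1 relies on Cdk1 to phosphorylate its docking site, and inhibiting Plk1 probably lowers Cdk1 activity. Recovery can fall by a third to over half without competition, even in cells treated with both nocodazole and okadaic acid. A good batch might leave only a quarter, and a weak one might pass.

Since other labs' findings are inconsistent, I'll test for this with a compound-resistant bait, verified to retain phosphopeptide binding. Losses from that bait can't be direct. I'll judge the batch on phosphorylated, self-primed PBIP1/CENP-U, normalized to bait. I want about half the vehicle value on wild type, nearly all of it on the mutant, and an undiminished shifted band in the input.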